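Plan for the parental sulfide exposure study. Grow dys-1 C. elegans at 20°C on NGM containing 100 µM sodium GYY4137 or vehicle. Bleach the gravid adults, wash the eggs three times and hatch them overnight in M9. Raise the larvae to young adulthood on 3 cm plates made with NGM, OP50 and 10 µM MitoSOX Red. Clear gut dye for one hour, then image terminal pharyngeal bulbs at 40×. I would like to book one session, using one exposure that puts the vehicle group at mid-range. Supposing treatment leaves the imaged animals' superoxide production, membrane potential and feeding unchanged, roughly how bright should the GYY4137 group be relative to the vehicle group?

A MitoSOX comparison at fixed exposure works when both groups receive the same dye, deliver it equally to mitochondria and contain nothing else that alters its fluorescence. Brightness then follows oxidation of the probe. Superoxide production, membrane potential and feeding are stipulated to be equal, so a difference would need another route.

The obvious candidate is chemical interference, since GYY4137 releases sulfide slowly and reactive sulfur species could disturb a redox probe. That requires donor or sulfide to be present with the dye. Here, exposure ends at bleaching, which is followed by three washes, an overnight hatch and two to three days of growth on donor-free plates. Free sulfide is volatile and rapidly oxidised, and any donor retained inside an egg is greatly diluted by growth. Meaningful carryover is implausible.

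Dye access and retention come next. Any effect of dys-1 on permeability is shared by both groups, as are bleaching, larval starvation and ageing of the dye in the plates. Equal feeding and the same clearance period should leave similar gut fluorescence beside the terminal bulb. An inherited change in bulb size or mitochondrial content is conceivable, but nothing stated suggests one, and imaging young adults in both groups matches developmental stage.

Red fluorescence also includes nonspecific oxidation products, which limits its interpretation as superoxide but gives neither group an advantage. Finally, placing the vehicle group at mid-range leaves about twofold headroom, which should accommodate ordinary variation between animals when the means are similar.

The GYY4137 group should be about as bright as the vehicle group, a ratio near 1.0. Confidence is high under the stated assumptions. Book the single session and use the one exposure as planned.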